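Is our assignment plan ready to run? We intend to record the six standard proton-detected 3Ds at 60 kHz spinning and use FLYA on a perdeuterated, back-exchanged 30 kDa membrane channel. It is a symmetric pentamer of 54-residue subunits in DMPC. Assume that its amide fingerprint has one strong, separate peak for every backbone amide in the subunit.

Incomplete back-exchange would be the common worry, but every amide is accounted for. The mass did catch my eye, because sorting many signals by a shared marker falters when markers coincide. A single 30 kDa chain can come out only a quarter assigned from these spectra, probably because overlapping amides leave the software unsure which carbons to group.

That difficulty needs different sequence positions to share an amide peak, and none of yours do. The five equivalent subunits behave spectroscopically as one chain of 54 residues, with every carbon shift attached to an identifiable amide.

Go ahead with the six. Start with (H)CANH, use its sensitivity to set the other acquisition times, and inspect FLYA's output as you normally would.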